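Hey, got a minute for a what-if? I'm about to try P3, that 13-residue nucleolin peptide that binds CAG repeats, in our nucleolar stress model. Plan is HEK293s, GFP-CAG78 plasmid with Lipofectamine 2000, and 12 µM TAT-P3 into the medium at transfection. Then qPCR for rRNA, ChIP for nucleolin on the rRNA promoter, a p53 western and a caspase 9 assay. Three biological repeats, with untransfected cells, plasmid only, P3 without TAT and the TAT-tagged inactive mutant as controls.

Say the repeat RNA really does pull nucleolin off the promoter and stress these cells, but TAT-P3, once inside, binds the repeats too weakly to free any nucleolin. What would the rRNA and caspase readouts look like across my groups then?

You'd see no rescue. Untransfected cells would have normal rRNA and baseline caspase 9 activity. Plasmid only, P3 without TAT, the TAT-tagged mutant and TAT-P3 would all look about the same, with rRNA down and caspase 9 up. The drop will be clearest in pre-45S rRNA, since mature rRNA lasts for days.

If the repeats keep hold of nucleolin, it stays off the promoter, rRNA transcription stays low, and p53 builds up and drives caspase activation. Untagged P3 barely gets in, and both tagged peptides get in but free nothing.

I did wonder whether adding a cationic peptide at transfection could cut plasmid delivery and mimic a rescue. But the DNA is already packaged in cationic lipid before it meets the peptide, so a large drop is unlikely. Your inactive mutant also carries the same TAT, so any such effect should shift both tagged groups together, and you'd see it as dimmer GFP. I'd expect TAT-P3 to match that mutant on both readouts, with nucleolin ChIP still low and p53 still high.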